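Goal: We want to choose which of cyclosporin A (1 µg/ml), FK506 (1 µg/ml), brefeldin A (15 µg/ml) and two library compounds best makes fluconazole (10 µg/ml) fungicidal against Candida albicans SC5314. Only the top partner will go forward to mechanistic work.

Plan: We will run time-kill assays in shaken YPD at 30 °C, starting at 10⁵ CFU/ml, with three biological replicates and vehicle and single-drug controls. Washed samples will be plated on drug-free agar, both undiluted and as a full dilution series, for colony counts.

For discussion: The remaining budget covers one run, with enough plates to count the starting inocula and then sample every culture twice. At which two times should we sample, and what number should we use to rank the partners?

Fluconazole acts slowly, because cells must keep growing for several generations to run down their ergosterol. We expect our partners to kill mainly once that membrane stress develops, so a sample in the first few hours would probably spend half our plates on cultures that have barely separated. By 24 hours, a good combination should be showing its effect.

The conventional choice would be 24 and 48 hours, ranked by the drop relative to fluconazole alone. But SC5314 can keep growing slowly in fluconazole, so a partner that merely stops that growth could look impressive without killing anything. We need to measure against the starting inoculum.

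We also have no evidence yet that a count that is falling on the first day keeps falling. We dose once, into rich medium, and brefeldin A or either unknown compound could lose activity. Survivors could also adapt. Combinations that look alike at 24 hours might therefore go on to clear, level off or regrow, and at 48 hours a small recovering population could still resemble a dying one. Waiting until 72 hours should separate these outcomes better. Regrowth would not tell us its cause, but it would count against a partner we want for sustained killing.

The opposite risk is that several combinations leave no colonies by then. Undiluted plating lowers our detection limit, and the earlier sample gives us a way to separate them. Drug carryover should not fake a kill because we wash the cells, and our single-drug controls will reveal any partner that is lethal by itself.

We should sample at 24 and 72 hours and rank by the mean log10 fall in CFU/ml from each culture's measured inoculum to 72 hours, calling three logs fungicidal provided the partner alone does not account for it. Empty plates should be recorded as below the detection limit, with ties there, or within replicate scatter, broken by the 24-hour fall. We can be confident in that measure and reasonably confident in the timing, given that the library compounds' kinetics are unknown.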